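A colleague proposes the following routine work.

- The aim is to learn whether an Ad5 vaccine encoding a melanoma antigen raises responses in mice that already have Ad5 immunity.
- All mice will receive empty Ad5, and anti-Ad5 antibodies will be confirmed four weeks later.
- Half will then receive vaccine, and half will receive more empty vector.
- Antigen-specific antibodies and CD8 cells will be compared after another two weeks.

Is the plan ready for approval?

Approve the plan as written, including the initial injection of empty Ad5.

That injection would be a concern if the aim were to measure everything a priming dose adds. Mice that have met Ad5 usually respond less well to an antigen it later carries, so using them as a stand-in for unprimed animals tends to exaggerate the benefit of priming. Such a project needs a buffer-first comparator and, because labs report differing effects, its own comparison of buffer-first and vector-first animals for each readout.

Here, the stated aim is to test the vaccine in animals with Ad5 immunity. The first injection creates exactly that condition, and the serology confirms it. Whatever it does to the later response is part of what the experiment is meant to capture. Both groups share the same history and differ only in whether their second injection carries the insert, so the comparison answers the question asked.

Randomize the mice after serology, and report the vaccine-minus-control difference as the response achieved in Ad5-immune animals.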